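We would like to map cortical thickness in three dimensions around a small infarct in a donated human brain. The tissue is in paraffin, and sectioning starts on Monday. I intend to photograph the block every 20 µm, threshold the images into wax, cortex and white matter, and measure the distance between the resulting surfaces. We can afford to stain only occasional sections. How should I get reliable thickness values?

Paraffin is translucent, so an ordinary photograph mixes the cut surface with deeper tissue. That displaces both of your boundaries wherever they run obliquely into the block. Reflection exactly at Brewster's angle removes the depth signal, but leaves too little contrast among the knife marks for dependable thresholding.

Set a broad lamp and the camera on either side, each about 57° from normal, with a polarizer transmitting the s component. Then raise just the lamp by a few degrees, pointing it down at the face. Compare several positions and fix the one giving the clearest cortical border before buried tissue appears. Tolerate leftover stripes, because lighting them away brings the boundary error back.

Choose thresholds only afterward, using known anatomy, since moving the lamp can reverse which tissue is brighter. Use a telecentric lens and an affine correction from a grid in the cutting plane, then align, destripe and measure in 3D.

This lighting has only qualitative support, so verify the borders against your stains before reporting thickness.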